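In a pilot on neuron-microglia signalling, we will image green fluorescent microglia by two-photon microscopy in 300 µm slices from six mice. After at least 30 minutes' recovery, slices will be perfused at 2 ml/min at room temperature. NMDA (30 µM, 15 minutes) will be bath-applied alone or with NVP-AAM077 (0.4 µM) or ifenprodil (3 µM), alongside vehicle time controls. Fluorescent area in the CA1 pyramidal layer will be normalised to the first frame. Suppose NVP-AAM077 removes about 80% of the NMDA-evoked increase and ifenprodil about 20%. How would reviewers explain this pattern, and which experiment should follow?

NMDA activates pyramidal neurons, triggering ATP release that draws microglial processes into the layer through P2Y12 receptors. Could the antagonists simply immobilise microglia? That would require a strong off-target action of submicromolar NVP-AAM077, which is unlikely. Microglia in healthy slices show little functional NMDA receptor activity, and these doses are appropriate for neuronal block.

Reviewers would read the pattern as neuronal NMDA receptors driving outgrowth, probably mainly GluN2A-containing ones, with a smaller GluN2B contribution. Because NVP-AAM077 is only moderately subtype-selective, the percentages are not exact subunit shares. The next experiment should delete GluN2A from CA1 pyramidal neurons and repeat the imaging, with the prediction that NMDA-evoked outgrowth will fall substantially.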